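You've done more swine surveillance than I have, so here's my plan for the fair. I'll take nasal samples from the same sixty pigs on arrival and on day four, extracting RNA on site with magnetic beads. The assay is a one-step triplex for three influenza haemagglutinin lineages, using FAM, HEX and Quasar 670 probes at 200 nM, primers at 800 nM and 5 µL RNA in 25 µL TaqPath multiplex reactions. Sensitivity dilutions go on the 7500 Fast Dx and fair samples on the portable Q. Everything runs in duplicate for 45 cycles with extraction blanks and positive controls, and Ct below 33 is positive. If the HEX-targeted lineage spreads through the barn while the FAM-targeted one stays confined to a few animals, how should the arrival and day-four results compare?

The first consideration is that sensitivity is established on one instrument and the fair samples are read on another. Differences in heating, optics and threshold setting could shift Ct by roughly a cycle or two, so 33 need not represent the same copy number on both. That matters for borderline samples, but actively shedding pigs commonly give Cts in the twenties, and hiding them would take a much larger shift. Both sampling days also use the Q, which reads FAM and HEX in separate channels, so an offset would apply to both and could not plausibly create or erase a barn-wide increase. Running one dilution series on the Q would establish its own detection limit.

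The master mix deserves a brief check because one TaqPath multiplex formulation contains Mustang Purple, a passive reference that overlaps Quasar 670. The version without a reference dye suits this probe set, with reference normalisation switched off on the 7500. Even with the other version, the extra background would affect the red channel, and the Q does not depend on passive reference normalisation, so the FAM and HEX comparison would stand.

Competition within the triplex could also weaken a scarce FAM target in a pig shedding abundant HEX-lineage virus. This generally requires a large imbalance within the same sample. It might cost an occasional weak coinfection, but would not change which lineage is seen to spread.

Arrival samples should therefore show few or no positives for either lineage. By day four, many more pigs should be HEX-positive, with previously negative animals falling below Ct 33 and many well below it, since influenza shedding begins within about one to three days. FAM positives should remain limited to a few animals, some possibly positive in both channels. The most recently infected pigs may still test negative, but the contrast should be clear.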